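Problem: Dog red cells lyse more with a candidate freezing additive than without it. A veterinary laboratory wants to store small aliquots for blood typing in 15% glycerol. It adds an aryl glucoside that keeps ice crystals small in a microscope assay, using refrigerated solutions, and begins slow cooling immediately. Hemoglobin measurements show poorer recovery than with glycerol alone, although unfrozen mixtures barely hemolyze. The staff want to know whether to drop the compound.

Rejecting it now could blame the compound for damage that depends on handling. With β-PMP-Glc at 110 mM, cold or omitted preincubation can leave red cell integrity 10–20 percentage points below glycerol alone, whereas 5–10 minutes at room temperature can put it as far above. Warmth may permit uptake or membrane interaction, but the mechanism is unknown. The evidence covers only that compound in small volumes, so find the window for your additive and for dog cells.

1. Make 10 minutes at room temperature your starting condition. Offset the mixing times so that exposure is equal when cooling begins.
2. Alongside it, test 0, 5, 10 and 30 minutes, both at room temperature and at 0°C. Give every condition a glycerol-only partner. This comparison matters most, because it can reverse your verdict.
3. Try higher and lower concentrations. Do not interpolate, since half of a protective dose can be worse than none, and a doubled dose may also harm.
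4. Nucleate ice at −5°C and hold for five minutes. Cool at 1°C/min to −40 or −50°C, then move the tubes to −80°C. Moving them sooner speeds freezing, which can improve the control and hide a benefit. Thaw spare tubes before the move to learn when injury occurs.
5. Thaw at 37°C. Calculate percent integrity as 100 × [1 − (1 − hematocrit) × supernatant hemoglobin / total hemoglobin], entering hematocrit as a fraction.
6. Select conditions by their post-thaw advantage over the partner tubes. Neither low unfrozen hemolysis nor small ice crystals guarantees survival.
7. Measure methemoglobin. Free para-methoxyphenol, for example, can leave many cells intact while oxidizing nearly all their hemoglobin.

Drop the compound if no condition reproducibly beats its control. If one does, recheck the timing whenever the volume or cooling rate changes, and assess glycerol removal separately. These measurements do not show that the cells are fit for transfusion.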